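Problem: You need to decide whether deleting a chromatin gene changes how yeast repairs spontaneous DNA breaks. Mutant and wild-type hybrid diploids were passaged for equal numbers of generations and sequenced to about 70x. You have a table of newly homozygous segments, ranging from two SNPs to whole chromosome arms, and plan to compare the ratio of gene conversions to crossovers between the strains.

Check first: The shortest segments all feed the conversion count, and they are the ones that can be diploid genotyping artifacts. Adjacent SNPs share reads and alignment mistakes, even after unique mapping and indel realignment. False conversions could create or conceal a difference between strains. Normal coverage argues against a deletion but cannot prove homozygosity.

Remedy: Return to the unmerged calls and retain segments with ten or more SNPs. Mark the rest as unconfirmed, give them no mechanism, and remove them from the ratio.

Next, dissect tetrads from several lines of each strain and sequence all four spores. A genuine segment is 4:0, and a 2:2 or 3:1 pattern refutes it. Tabulate the refuted fraction by SNP count, and apply to both strains the lowest threshold at and above which none fails. This matters because ten is not established for every hybrid or caller.

Interpretation: Recalculate the ratio at several thresholds. A difference that depends on two-SNP or three-SNP segments remains unproven. The filter also discards real short conversions, so verify any you need by spores or Sanger sequencing and report them separately.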